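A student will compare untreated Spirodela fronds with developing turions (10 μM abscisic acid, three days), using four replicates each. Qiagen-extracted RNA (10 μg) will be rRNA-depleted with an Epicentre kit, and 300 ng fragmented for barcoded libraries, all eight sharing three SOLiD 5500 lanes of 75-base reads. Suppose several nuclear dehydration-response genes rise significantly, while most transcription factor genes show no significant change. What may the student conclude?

The student may conclude that three days of abscisic acid raises the relative abundance of these dehydration-response transcripts in developing turions, with no detectable change in most transcription factor transcripts.

Four replicates per group allow biological variation to be estimated, and sharing lanes among barcoded libraries keeps lane effects from masquerading as treatment effects. The increases also fit the hormone's established role in dehydration responses and dormancy.

One might wonder whether chloroplast transcripts and residual rRNA leave too few reads for nuclear genes. However, three lanes should give roughly tens of millions of reads per library, so even a modest nuclear share leaves millions. That is enough to detect substantial changes in moderately expressed genes, and the significant increases show that nuclear responses were measurable. Small changes in scarce transcripts can still be missed.

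The transcription factor result is unsurprising, because a specific response needs only a few regulators, and abscisic acid activates several by phosphorylating existing protein. Steady transcript levels are therefore fully compatible with those factors driving the response.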